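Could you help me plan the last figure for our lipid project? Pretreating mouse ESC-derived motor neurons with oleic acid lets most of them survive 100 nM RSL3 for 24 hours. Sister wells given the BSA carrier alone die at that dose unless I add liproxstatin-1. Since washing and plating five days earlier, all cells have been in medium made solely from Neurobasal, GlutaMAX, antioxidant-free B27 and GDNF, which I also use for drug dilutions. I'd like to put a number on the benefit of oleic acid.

A hasty verdict that your routine medium explains the survival would discard a sound result. That concern applies when a recipe includes β-mercaptoethanol, which can hide RSL3 killing despite antioxidant-free B27 and despite the drug acting directly on GPX4. Experience with this varies among labs, so people who add it should compare treatment with and without it.

You add none to either the cultures or the dilutions. Your carrier controls also die in a liproxstatin-sensitive way, showing that this medium permits ferroptosis. Keep it and follow the standard plan.

1. Pretreat equally dense wells with oleic acid or matched BSA.
2. Apply RSL3 for 24 hours in twofold steps from about 2 µM to below 1 nM, retaining a 1 µM liproxstatin-1 control.
3. Subtract background and normalize each pretreatment to its own DMSO wells.
4. Divide the oleic acid EC50 by the carrier EC50, stating a minimum shift if survival never falls to half.

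Repeat this in independent differentiations and show each ratio beside the curves.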